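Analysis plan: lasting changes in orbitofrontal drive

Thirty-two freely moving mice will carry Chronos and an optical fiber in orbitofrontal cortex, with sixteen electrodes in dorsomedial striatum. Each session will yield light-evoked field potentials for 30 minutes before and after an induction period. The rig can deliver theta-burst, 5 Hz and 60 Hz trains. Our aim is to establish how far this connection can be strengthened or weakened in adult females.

Each recorded amplitude reflects baseline responsiveness, drift and any induced change. We will therefore compare each protocol with time-matched, test-pulse-only controls, computing 100 × amplitude / mean baseline amplitude per minute and averaging within mice. Plasticity will be the stimulated change minus the control change, with a confidence interval.

Because slice protocols transfer unevenly to awake animals, none will be presumed effective. We anticipate control-like responses after theta-burst and 5 Hz, and marked depression after five minutes at 60 Hz. Support is narrow and results elsewhere are mixed, so this comparison must verify those expectations.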